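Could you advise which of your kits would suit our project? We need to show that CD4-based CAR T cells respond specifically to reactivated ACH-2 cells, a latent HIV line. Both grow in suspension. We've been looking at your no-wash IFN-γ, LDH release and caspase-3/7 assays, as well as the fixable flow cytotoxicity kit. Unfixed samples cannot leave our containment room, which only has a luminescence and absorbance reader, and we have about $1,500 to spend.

The fixable flow cytotoxicity kit is the best fit, provided you have cytometer access and an approved fixation procedure. It distinguishes target death from T cell death, which bulk LDH and caspase-3/7 readings cannot.

Reactivate ACH-2 overnight with about 10 ng/mL TNF-α, wash, label, and coculture for 6 to 18 hours at effector:target ratios of 1:1 to 10:1. Stain for viability before fixing, and add intracellular p24 to confirm reactivation. Include untransduced T cells, unstimulated ACH-2, TNF-treated parental A3.01 cells and reactivated targets alone, since reactivation itself causes death.

If a combined quote fits your $1,500, add the no-wash IFN-γ assay, checking that its readout is compatible with your reader. Env-bearing virions released after the wash might trigger IFN-γ themselves, so also test T cells with cell-free supernatant from reactivated ACH-2, and rely on killing to show cell recognition. Without a cytometer, choose IFN-γ plus LDH with effector-only controls, and read both inside containment.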